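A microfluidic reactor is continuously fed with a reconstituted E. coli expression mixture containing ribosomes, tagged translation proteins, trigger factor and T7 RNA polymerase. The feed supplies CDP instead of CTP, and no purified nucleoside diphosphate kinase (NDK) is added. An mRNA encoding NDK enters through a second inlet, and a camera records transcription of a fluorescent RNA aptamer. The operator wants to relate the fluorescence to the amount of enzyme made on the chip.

Transcription consumes CTP regardless of which enzyme made it. While CTP is limiting, the signal therefore follows E + B, where E is newly translated NDK and B is host NDK in the feed.

Each component, at concentration cᵢ, carries a molar fraction fᵢ of host enzyme, so B = Σcᵢfᵢ. One micromolar component with 0.1% contamination contributes 1 nM. The signal reports E only when B is much smaller, and omitting purified NDK changes no term in this sum. Flow replenishes B, and subtracting a blank fails once B alone supplies enough CTP.

Each term shrinks by lowering either c or f. For trigger factor, f can remain high despite stringent repurification, for reasons not established. Since translation does not require it, set its c to zero.

For essential components, lower f. Give tagged proteins two stringent affinity passes, and wash ribosomes twice with 0.33 M KCl and 1% Triton X-100, then exchange into low-salt buffer.

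Cleaning can also reduce E by lowering translation yield. Check yield, and confirm that fluorescence now responds to opening the mRNA inlet.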